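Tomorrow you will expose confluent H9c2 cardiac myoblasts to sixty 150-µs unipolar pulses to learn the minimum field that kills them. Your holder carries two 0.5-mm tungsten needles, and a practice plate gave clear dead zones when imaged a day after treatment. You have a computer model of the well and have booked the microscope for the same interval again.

**What must change first?**

Replace the cathode with a 1.2-mm rod, centered 2.2 mm from the thin anode, and move propidium staining and imaging to 2–4 hours after pulsing. At 150 µs, a slender cathode can collect bubbles that distort the field in ways your model misses. Waiting a day lets dead cells lift off and neighbors fill in, making the cells seem more resistant.

**How do the new images become a lethal field?**

Pulse in HEPES-buffered medium and measure at the anode, because cells may peel near the cathode. Take the center-to-border distance perpendicular to the line between electrodes. Rerun the model at 1 V with the new rod and true liquid depth, reading that location 5 µm above the floor. Multiply by your voltage. If the model gave 3 V/cm per volt, 300 V would mean 900 V/cm for this train.

**Will this hold for your myoblasts?**

It may not, since laboratories report mixed outcomes. Look for gas at your highest setting, find when lesions peak after resealing within 24 hours, and verify that changing voltage moves the border without changing the threshold.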